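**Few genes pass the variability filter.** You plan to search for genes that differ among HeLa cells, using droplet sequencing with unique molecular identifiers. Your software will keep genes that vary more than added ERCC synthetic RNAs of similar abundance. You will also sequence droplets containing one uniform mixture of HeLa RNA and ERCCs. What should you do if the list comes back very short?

Examine the threshold. In some uniform-RNA droplet controls, ERCCs exceed Poisson counting noise while genes barely do, so ERCC thresholds run too high. Findings vary by laboratory, so test your mixture.

For each transcript, calculate M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), where k_i is its count and N_i the HeLa total in each of n droplets. Compare V/M at matched abundance. If genes lie near 1 and only ERCCs lie higher, exclude the ERCCs and make V = M your baseline.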